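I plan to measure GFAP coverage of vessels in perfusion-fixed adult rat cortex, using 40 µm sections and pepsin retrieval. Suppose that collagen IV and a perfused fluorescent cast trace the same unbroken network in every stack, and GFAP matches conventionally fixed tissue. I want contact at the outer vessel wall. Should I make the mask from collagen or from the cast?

Outlining something by a marker beneath its wrapping can lose the best-wrapped parts, if the probe is kept out. In rat brain, GFAP-rich segments often lack collagen IV staining despite pepsin, possibly for that reason, and coverage then reads low.

That bias requires stretches of vessel that the collagen channel misses. Your cast arrives through the lumen without any antibody, so it would reveal them, and on your supposition there are none.

Use collagen IV, which also lies at the surface you care about. Fix one contact distance from clearly apposed processes, and report for each animal the percentage of collagen-defined surface within that distance of GFAP.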